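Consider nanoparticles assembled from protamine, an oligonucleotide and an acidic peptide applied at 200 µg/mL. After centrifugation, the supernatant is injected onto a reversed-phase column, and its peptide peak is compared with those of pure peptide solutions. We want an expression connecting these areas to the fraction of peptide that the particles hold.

Write area as krC, where k is detector response, C is concentration and r is the fraction eluting on time. With little protamine, some peptide can linger until the next injection, despite stronger gradients. For true loading L,

apparent loading = 1 − (1 − L) × r(sample)/r(standard).

Protamine-free standards can have the smaller r, understating loading. To bring both fractions towards one, add 75 µg/mL protamine to standards and separated supernatants alike. That dose has limited support, so confirm that a protamine-only blank following the highest spiked standard shows negligible peptide.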